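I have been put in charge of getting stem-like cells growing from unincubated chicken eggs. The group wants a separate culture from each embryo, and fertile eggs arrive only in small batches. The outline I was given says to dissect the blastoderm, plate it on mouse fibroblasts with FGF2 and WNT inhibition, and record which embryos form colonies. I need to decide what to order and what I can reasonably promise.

I should order STO cells, plus both IWR-1 and XAV-939. My instinct would be to read "mouse fibroblasts" as primary embryonic fibroblasts, but with those I'd lose all but a tenth or so of my embryos to differentiation, even using two inhibitors. STO should give me colonies from most.

So feeders come first. I'll stop their division with mitomycin C (10 µg/mL, two hours), wash and freeze them, then thaw onto 0.1% gelatin a day before the eggs are opened. Every dispersed area pellucida will have its own well, daily medium changes, and an Accutase passage to fresh STO after two or three days. FGF2 stays at 4 ng/mL, because high doses make passaging worse.

This preference hasn't been widely verified, so I'll rehearse on spare eggs to check my batch and doses, scoring embryos with colonies over embryos plated and confirming pluripotency markers. If that goes badly, the feeders are my first suspect. I can offer the group several passages and early frozen vials, but no permanent line.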